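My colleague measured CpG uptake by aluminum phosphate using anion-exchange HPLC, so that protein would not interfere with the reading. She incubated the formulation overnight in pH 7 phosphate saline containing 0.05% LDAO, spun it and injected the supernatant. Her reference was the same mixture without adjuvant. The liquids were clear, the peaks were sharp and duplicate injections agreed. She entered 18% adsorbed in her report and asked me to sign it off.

I asked her to hold the number. Chromatography separates CpG from protein, but it cannot tell why CpG was left behind in the centrifuge tube. Aluminum phosphate should repel the oligonucleotide, which makes detergent incompatibility the first explanation to exclude. LDAO at her concentration can deplete CpG at neutral pH and physiological salt, probably through precipitation too slight to see. Her reference was exposed too, so 18% could be too high or too low.

My review requested the following work.

1. Total the LDAO contributed by every stock.
2. Incubate and spin adjuvant-free CpG at zero, carryover and full LDAO levels. Other groups' experience is mixed, so this check decides the matter for her buffer.
3. Divide each peak area by the detergent-free area. If recovery is low, leave out components one at a time.
4. Find a detergent level that keeps the protein soluble and recovers all the CpG, including with protein present.
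5. Repeat the adsorption there, reporting 1 − sample area/control area alongside the adjuvant's zeta potential without CpG.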